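An interferon assay is meant to tell you whether a compound wakes up a cell's antiviral signalling. Grow glioblastoma cells with human platelet lysate, though, and some unidentified ingredient wakes it up beforehand. Your untreated wells are already responding, so the compound probably looks weaker than it is.

What is general here is that a medium can provide the very signal you think you control, and then your own intervention seems to count for little.

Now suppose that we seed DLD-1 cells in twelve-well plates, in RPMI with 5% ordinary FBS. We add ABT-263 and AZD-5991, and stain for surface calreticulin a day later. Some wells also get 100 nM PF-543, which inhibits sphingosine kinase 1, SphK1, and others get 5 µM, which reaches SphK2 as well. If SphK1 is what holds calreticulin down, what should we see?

Serum stands where the lysate stood, and the signal is sphingosine-1-phosphate, or S1P. The kinases make it, but serum contains it too. This time we're trying to take a signal away, and the medium probably keeps replacing it. So expect little at the low dose and enhancement at the high one, even if SphK1 is the enzyme that matters. You would be tempted to write down SphK2.

But a micromolar requirement in ordinary serum leaves the isoform unassigned. And whereas the interferon assay can move to ordinary FBS, we have to move away from it. Plate for 24 hours, rinse, and treat in 5% delipidated FBS, keeping ordinary serum for comparison. Start near 0.25 µM ABT-263 and 0.125 µM AZD-5991. Now 100 nM can be enough, raising calreticulin by somewhat less than half over the stimulus alone. The S1P explanation is unproven, so add back albumin-bound S1P at the level in your ordinary medium, which should suppress that gain.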